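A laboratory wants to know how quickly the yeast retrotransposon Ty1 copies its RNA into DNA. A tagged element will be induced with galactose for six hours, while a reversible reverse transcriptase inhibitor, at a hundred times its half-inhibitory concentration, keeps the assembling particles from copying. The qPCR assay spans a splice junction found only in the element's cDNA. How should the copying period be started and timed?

Chromosomal Ty1 copies would ordinarily threaten to swamp the signal, but the junction assay excludes them.

What remains is a reaction held in check inside cells and then expected to run on command. Reversibility describes binding to an enzyme, and promises little about how a whole cell recovers. With simple inhibition at this dose, a residue of just 1% would halve the rate. Particles may also lose competence as they wait. Starting the timer at resuspension could therefore make Ty1 seem a slower copier than it is.

For yeast this is only a possibility, though it has a precedent. In 293T cells, HIV-1 vector cDNA synthesis stays suppressed after four hours of 10 μM nevirapine, more than particle decay predicts, and the reason is unknown. The laboratory should allow for a flat or shallow curve and measure the restart before depending on it.

It should divide the yeast into untreated, pulsed and continuously treated cultures, and pellet and resuspend all three alike. Samples taken at washout, at least hourly and the next day should share one untreated reference, with allowance for cell growth. The continuously treated culture will show how much copying leaks through the block. Lower doses, shorter holds and additional washes should then be compared. Resuspension can serve as the starting signal only if cDNA rises promptly and neither lower doses nor further washes steepen the curve; matching the untreated initial rise isn't enough, since that rise also waits on induction and particle assembly.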